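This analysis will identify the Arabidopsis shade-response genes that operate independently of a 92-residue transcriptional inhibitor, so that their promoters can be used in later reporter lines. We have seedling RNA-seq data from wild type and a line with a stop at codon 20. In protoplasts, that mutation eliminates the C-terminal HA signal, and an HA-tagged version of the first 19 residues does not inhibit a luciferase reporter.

The usual first move would be to call unchanged genes independent. However, the leftover peptide might work fully and fail only when tagged. Evidence for this is limited, so we will check directly.

We will assay wild type, the exact untagged allele, an empty control and a null lacking every in-frame start together. Using normalized luciferase signals, retained activity is (null − mutant)/(null − wild type). A value near zero supports loss of inhibition. If substantial activity remains, we will collect RNA-seq data from null plants before selecting promoters.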